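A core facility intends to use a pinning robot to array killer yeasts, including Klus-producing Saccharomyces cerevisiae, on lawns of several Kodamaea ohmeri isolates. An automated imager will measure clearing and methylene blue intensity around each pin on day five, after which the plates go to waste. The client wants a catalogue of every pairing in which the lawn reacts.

**1. What could the imager miss?**

In spot assays, Klus producer DSM-70459 gives K. ohmeri LESF 1474 a late white halo enriched in elongated cells, without clearing, staining or detectable killing. Any similar reaction here would score zero.

**2. How should the run change?**

Keep incubating and score white rings separately. Timing on pinned arrays is uncertain, so set the endpoint with that pair.

**3. What should follow a ring?**

Compare cell shape and survival with distant lawn, and test a producer cured of its toxin-encoding satellite RNA.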